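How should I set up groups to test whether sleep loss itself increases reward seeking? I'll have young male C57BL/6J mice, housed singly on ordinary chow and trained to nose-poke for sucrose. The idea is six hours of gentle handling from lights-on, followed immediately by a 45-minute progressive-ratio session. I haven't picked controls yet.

Ask whether your manipulation has another route to your score. Anything that changes a subject's need for a reward changes how hard it works, even if its general appetite for rewards is untouched.

You are paying in calories, and staying awake costs calories. Handled mice can shed roughly 5% of their weight beside a full hopper, then overeat afterwards. Plain hunger could thus inflate your breakpoints and pass for a sleep effect.

This isn't seen uniformly, and intake during handling ranges from unchanged to over double depending on the lab, so pilot it. Log spill-corrected intake, and compare post-handling weight with each mouse's average at that hour over two earlier days. If they eat more, match the groups' intake or remove food from both, bearing in mind that they may still run short. If they get lighter, don't rely on pair-feeding. Test fed sleepers, handled mice with chow, and sleepers fasted to the same weight loss, with their sleep verified and no meal before the session.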